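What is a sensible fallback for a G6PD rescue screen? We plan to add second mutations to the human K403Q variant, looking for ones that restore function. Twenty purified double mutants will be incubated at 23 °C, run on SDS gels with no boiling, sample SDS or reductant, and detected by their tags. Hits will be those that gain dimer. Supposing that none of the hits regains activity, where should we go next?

Before making more mutants, look at how you define a hit. You are selecting on an intermediate step, and that can be plentiful when the block lies further on. In B cells, a truncated IL-13 receptor still delivers the first phosphorylation signal while suppressing later responses, so a strong early reading can pick out a poor responder.

Dimer is your early reading. Selecting for more could favour proteins stuck in a useless paired state, and discard real rescues.

That is because functional G6PD largely dissociates on this kind of gel, leaving only about 30% dimer. K403Q, like severe variants with impaired structural NADP+ binding, can retain more, as a slower band that probably reflects a distorted structure. A rescue might therefore lose dimer.

Labs have had mixed results, so first check that wild type and K403Q differ in your hands. Then box the top, middle and bottom dimer bands and the monomer, and divide each background-subtracted value by their sum, over three independent runs. Read persistent excess top dimer as a continuing defect. Take mutants whose top band falls into activity assays, along with any that gain tetramer, since stabilising the tetramer can improve activity and no gel pattern alone proves rescue.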